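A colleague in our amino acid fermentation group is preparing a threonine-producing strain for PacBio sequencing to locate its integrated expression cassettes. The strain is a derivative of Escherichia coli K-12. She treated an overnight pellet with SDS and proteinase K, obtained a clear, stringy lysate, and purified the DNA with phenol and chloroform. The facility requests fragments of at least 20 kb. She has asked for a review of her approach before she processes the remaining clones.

Long-read preparations from production strains need special handling when the envelope resists detergent. Corynebacterium glutamicum is such a case: detergent can leave it unopened, and beads can shorten its DNA to 2–8 kb. There it is worth trying Zymolyase, a yeast-lysing preparation containing both glucanase and protease, in a buffer of mixed detergents and DTT.

Her host is E. coli, which has thin peptidoglycan and no mycolic acid layer. SDS and proteinase K open it readily, and the stringy lysate is just what released chromosomal DNA looks like. Her approach is sound, and the other clones should receive the same treatment.

1. Harvest 1.5 ml of overnight culture and resuspend it completely in about 570 µl of TE, since clumps lyse unevenly.
2. Add SDS to 0.5% and proteinase K to 100 µg/ml. Leave the tube at 37°C for an hour, or until the suspension clears.
3. In a fume hood, add an equal volume of buffered phenol:chloroform:isoamyl alcohol. Invert to mix, then centrifuge to separate the phases.
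4. Lift off the aqueous layer with a wide-bore tip. Add RNase A to 100 µg/ml and incubate for 30 minutes at 37°C.
5. Repeat the extraction, then extract once with chloroform to remove residual phenol.
6. Add one tenth volume of 3 M sodium acetate and 0.7 volume of isopropanol. Collect the threads and rinse them in 70% ethanol.
7. Air-dry briefly and let the DNA dissolve overnight in Tris buffer without vortexing.
8. Quantify with a fluorescent dye, check the absorbance ratios, and confirm the length by pulsed-field electrophoresis.

The main threat to length in this preparation is rough handling after lysis. Provided that the routine size and purity checks meet the facility's specification, she can submit the samples with no change to her method.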